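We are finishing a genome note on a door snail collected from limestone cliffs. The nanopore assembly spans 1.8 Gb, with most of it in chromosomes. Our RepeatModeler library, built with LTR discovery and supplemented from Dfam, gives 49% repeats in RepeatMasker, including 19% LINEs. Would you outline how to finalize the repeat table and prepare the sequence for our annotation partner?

Your priority is to look for long satellites, which can fall between RepeatModeler's interspersed families and RepeatMasker's short tandem units. They could add a substantial fraction of the genome, though evidence across snails is limited and yours may have few.

Begin by hardmasking interspersed hits in a second FASTA. Launch Tandem Repeats Finder on each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. Let one chromosome decide whether extending the period limit to 2000 is worthwhile.

Next, merge the hits as zero-based intervals and unite them with RepeatMasker's. Your headline figure is the fraction of the assembly inside that union, with a table row for the added tandem bases. Send your partner the original sequence, masked over the whole union with `bedtools maskfasta -soft`, after confirming that transcript-backed coding exons are largely spared.

Finally, treat 19% LINEs as one pipeline's estimate. Run HiTE and publish the range, because the two may agree on overall interspersed content while differing widely on LINEs.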